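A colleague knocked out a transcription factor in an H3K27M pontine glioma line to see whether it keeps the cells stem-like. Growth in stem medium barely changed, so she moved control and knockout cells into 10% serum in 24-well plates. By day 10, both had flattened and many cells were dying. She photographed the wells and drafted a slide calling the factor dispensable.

Pictures like these arise because most cells attach in serum whatever their genotype. The few that resist may rebuild spheres only after two to three weeks of increased death, so day 10 is too early to call the factor dispensable.

She should repeat the experiment, keep the cultures in serum for at least four to five weeks, and count the floating spheres that return. Controls may then have many and knockouts none.

Small wells can miss rare resistant cells, so she should seed one million serum-naive cells per T25 in DMEM/F-12 with 10% FBS, without B27 or growth factors. Half-medium changes twice weekly are reasonable, with floating cells returned and no passaging. She should score ten random fields per flask in three independent experiments.

At week 10, she should measure the factor in spheres and attached cells separately, because attached controls can silence it and resemble knockouts.

Support for this approach comes from few lines. A control pilot will show whether, and when, hers regrows spheres.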